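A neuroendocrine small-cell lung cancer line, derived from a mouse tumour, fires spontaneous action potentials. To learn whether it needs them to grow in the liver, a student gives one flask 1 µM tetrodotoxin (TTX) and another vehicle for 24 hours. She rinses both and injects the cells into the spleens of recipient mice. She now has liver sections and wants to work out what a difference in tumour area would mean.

Start from when the tumour area was produced.

Final burden ≈ cells seeded × exp(average growth rate × time).

Seeding and growth both happen after the rinse. TTX binds reversibly, so essentially neither happens under block. Moreover, excitable cells can compensate for silence by becoming more excitable. Rinsing removes the drug but leaves that adjustment. If firing promotes growth, the treated cells can therefore produce more tumour, which she could misread as firing restraining cancer.

It follows that inhibition must continue while the tumours grow. She should express the chloride channel PSAM4-GlyR with luciferase and verify that its ligand, uPSEM817, suppresses firing. She can then dose at 0.3 mg/kg intraperitoneally, five days weekly from day three, shortening gaps if withdrawal causes overshoot. Cells with and without the channel each get ligand or vehicle. Slower growth only with channel plus ligand implicates firing.

Her existing sections may reflect stimulation. Because rebound firing is inferred from signalling and growth, she should check phospho-CREB, an activity marker, before, during and repeatedly after TTX, ideally alongside recordings.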